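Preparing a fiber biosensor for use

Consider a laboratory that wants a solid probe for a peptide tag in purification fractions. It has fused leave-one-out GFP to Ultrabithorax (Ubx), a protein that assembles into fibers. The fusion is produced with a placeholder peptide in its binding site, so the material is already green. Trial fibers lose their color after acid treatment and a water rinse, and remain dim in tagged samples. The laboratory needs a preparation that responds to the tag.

The decisive condition is ionic strength during stripping and refolding. Although low salt should help acid expel the placeholder, it leaves the emptied sensor exposed to its support. Negative residues encircling the pocket are thought to adhere to positive Ubx once the acid is removed, obstructing the site. Local surface charges should therefore be compared, as GFP's modest overall charge gives no warning.

NaCl at 1.0–1.25 M suppresses this interaction. At 0.5 M the sensor stays unresponsive, whereas at 1.5 M persistent background conceals its response. Detergents provide a smaller benefit, and only alongside high salt.

Where possible, assemble fibers from one part fusion to nine parts plain Ubx, which limits oligomers and roughly halves residual fluorescence. Select those 10–20 µm wide. Pass them through the following baths for 10 minutes each, using a base of 50 mM Tris and 50 mM NaH2PO4.

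| Bath | pH | NaCl | Additives |
|---|---|---|---|
| 1 | 2.0 | 1.25 M | 0.1% SDS, 100 mM 2-mercaptoethanol |
| 2 | 8.75 | 0.3 M (deliberately lower) | None |
| 3 | 7.5 | 1.25 M | 0.1% CHAPS, 10 mM 2-mercaptoethanol, 10 mM imidazole |
| 4 | 7.5 | 1.25 M | As bath 3, but 20 mM imidazole |

Validate the fibers overnight at 25°C, with and without 120 µM peptide, in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0. Normalize green emission to diameter and blue dityrosine emission, and divide by the corresponding untreated value.

For each new construct, vary the high-salt baths from 0.5 to 1.5 M in 0.25 M increments and maximize the ratio between the two groups. Darkness in both suggests blockage or failed refolding and calls for more salt. Brightness in both suggests retained peptide or oligomers and calls for less salt, thinner fibers or less fusion.

These conditions rest on sparse evidence from one sensor and scaffold. Measure sensitivity and repeated cycling before relying on the probe. Soluble sensors and neutral or like-charged supports may not need high salt.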